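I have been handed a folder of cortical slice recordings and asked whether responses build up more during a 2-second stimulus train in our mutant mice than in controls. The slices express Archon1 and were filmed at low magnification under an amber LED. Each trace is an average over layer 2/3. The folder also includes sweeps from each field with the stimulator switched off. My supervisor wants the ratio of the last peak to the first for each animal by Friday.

Most people would measure both peaks from the prestimulus baseline, trusting Archon1 to stay steady. But its stability belongs to laser-lit single cells. In LED-lit tissue averages, I should expect a slide of a few percent, possibly larger than the responses. That would depress the last peak, and unequal fading could invent a genotype difference.

The evidence for that size is slim, so I will check our unstimulated sweeps. After confirming that illumination and duration match, I will calculate 100 × (F_start − F_end) / F_start on unfiltered traces, noting brightness and absolute loss for each genotype. I will also request unlabeled slices, since autofluorescence might contribute.

For each field, I will use (stimulated − unstimulated) / resting fluorescence. Fitting a baseline between pulses would be risky because the response tails last hundreds of milliseconds.

Then I will correct an independent unstimulated sweep and see whether it flattens. The ratios come last, and I will trust a difference only if it exceeds what the leftover drift could produce.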